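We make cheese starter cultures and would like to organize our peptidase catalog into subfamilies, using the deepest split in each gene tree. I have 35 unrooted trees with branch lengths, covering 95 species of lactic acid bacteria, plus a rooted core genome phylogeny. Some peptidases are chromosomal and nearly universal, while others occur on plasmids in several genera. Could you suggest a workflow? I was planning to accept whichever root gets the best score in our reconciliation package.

Choose the rooting method family by family. For your plasmid genes especially, frequent transfer can put the cheapest root near a tip, leaving you with a spurious subfamily of one or two enzymes.

Obtain provisional roots by minimal ancestor deviation (MAD). It evaluates 2d(a,i)/d(i,j) − 1 for all pairs of sequences i and j, where d measures path length and a is their common ancestor, and selects the root giving the lowest root mean square. Reconcile the results against your core phylogeny to estimate transfers per sequence.

Above approximately 0.05, make the MAD root final. That boundary can rise to 0.1 if the topology is virtually certain, since tree error also handicaps reconciliation. Below it, use your package's root, but set loss/duplication/transfer to 1/2/5. Expensive transfers give better roots than the standard 1/2/3, even in bacteria that trade genes often.

Before naming subfamilies, look for unusually fast lineages, which can mislead MAD. Repeat the rooting on bootstrap trees, and mark any division that keeps moving as provisional in the catalog.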